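A fresh mood clip before the third block of a choice task still moves people's mood ratings. According to my reading, though, it sways their choices far less than the first clip did. Nobody knows why, and the advice is to put the critical trials early.

A social stress test repeated weeks later is similar. People still report stress, but it may no longer set them brooding, possibly because it is familiar. In both, delivering more of a stimulus fails to preserve its effect.

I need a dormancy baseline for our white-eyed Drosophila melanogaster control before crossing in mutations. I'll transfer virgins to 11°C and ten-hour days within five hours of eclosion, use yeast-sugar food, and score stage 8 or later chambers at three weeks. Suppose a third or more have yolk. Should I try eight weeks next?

That would be counting on extra exposure to strengthen a response, when it often weakens one, probably through adaptation. My cold is the stimulus, though unbroken, and arrest is the outcome at risk. I could spend two months getting more yolk and decide that the stock never arrests.

Unlike the choice trials, my sample shouldn't simply go first. Wild-type females have an early wave, with yolk in roughly half at one to two weeks. It is rarest near three and returns in about half by six to nine without warming. The low is temporary and varies by strain, and a white-eyed control may show no clear low at all, with about 40% carrying yolk even at week three.

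So I'll map this stock at weeks 0, 1, 2, 3, 4, 6 and 9, using four vials of ten per point, and keep that whole curve as the baseline for its mutants.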